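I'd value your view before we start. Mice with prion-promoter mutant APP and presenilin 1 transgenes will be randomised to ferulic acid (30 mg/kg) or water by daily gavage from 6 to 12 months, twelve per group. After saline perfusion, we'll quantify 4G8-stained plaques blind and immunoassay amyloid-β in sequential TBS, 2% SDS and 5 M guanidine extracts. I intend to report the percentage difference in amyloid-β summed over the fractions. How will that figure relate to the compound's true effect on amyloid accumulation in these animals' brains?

Your figure should be a fair estimate of the compound's true effect on amyloid accumulation in these mice, give or take sampling error.

I get there by following the peptide. TBS takes the soluble amyloid-β, SDS takes the membrane-associated and more loosely aggregated material, and guanidine dissolves most of what remains. Because the extractions are sequential, the sum approximates the total, and peptide that merely shifts between fractions won't look like a loss. Perfusion removes the contribution from blood, and any proportional losses in recovery that both groups share cancel in a percentage. Randomisation and matched gavage let you attribute the difference to treatment.

I did wonder whether ferulic acid might turn down the prion-promoter transgenes. But would that make your number wrong? Mice making less APP would really accumulate less amyloid, and your assay would correctly report it. It would bear on the mechanism, and on whether the effect carries over to human disease, but you are asking how much amyloid these brains accumulate, so the estimate stands either way.

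For the calculation, I'd convert each fraction to an amount per gram of starting tissue, allowing for extract volume and dilution, then sum within each mouse and compare the group means. At 12 months the SDS and guanidine fractions will dominate, so the figure will mainly describe deposited amyloid, and the blinded 4G8 plaque burden should move in the same direction, though not necessarily by the same percentage.

As for precision, if mice vary by roughly 25–30% around their group mean, twelve per group gives a 95% interval of roughly 20 percentage points either side. A 40% reduction should therefore be clear, while a 10% reduction would be hard to distinguish from none. I'd go ahead as planned and report the percentage with its confidence interval.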